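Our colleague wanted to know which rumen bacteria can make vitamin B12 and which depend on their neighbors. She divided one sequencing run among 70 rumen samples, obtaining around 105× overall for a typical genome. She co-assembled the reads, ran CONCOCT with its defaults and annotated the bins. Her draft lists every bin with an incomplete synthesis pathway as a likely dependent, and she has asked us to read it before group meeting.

The draft may label a producer as dependent simply because its pathway was scattered between bins. Each sample contributes only about 1.5×. At that depth, CONCOCT's log-transformed profiles are strongly shaped by pseudocounts and chance, so short contigs are easily misplaced.

She should rebin with a multinomial mixture, which can benefit from all 70 samples. Pooling them would erase the signal.

Tabulate reads x_ij for contig i (over 1 kb) and sample j. Form K starting groups by cosine-distance hierarchical clustering of the top quarter of contigs by read count. Working in logs, calculate memberships q_ik ∝ π_k ∏_j a_kj^x_ij. Re-estimate genome weights π_k ∝ Σ_i q_ik and sample shares a_kj ∝ Σ_i q_ik x_ij. Normalize each, iterate until stable, and assign contigs by highest membership. Select K by the lowest BIC, here −2 log L + 71K log N, with likelihood L and N contigs.

This does not win in every lab's hands, and covarying genomes remain hard to separate. She should compare both bin sets using single-copy genes, then infer dependence only from nearly complete, clean genomes.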